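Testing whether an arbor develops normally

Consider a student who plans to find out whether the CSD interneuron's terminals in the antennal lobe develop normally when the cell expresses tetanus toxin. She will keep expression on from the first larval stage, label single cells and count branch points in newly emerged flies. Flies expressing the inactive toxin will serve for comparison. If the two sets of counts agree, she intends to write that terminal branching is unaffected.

Agreement between two groups shows that they resemble each other. It leaves open whether neither changed or both did. That matters here because long expression of the inactive toxin can slightly alter branching in this fly interneuron, although the evidence is sparse and the cause unresolved. Any control that moves in the treatment's direction makes the treatment's effect look smaller.

A claim of normal development therefore needs a third genotype with the same driver and reporter and no toxin transgene. The student should raise all three together and count blind, keeping terminal and dendritic branch points apart because active toxin can affect them oppositely. She should then compare every pair of genotypes, with confidence intervals. The inactive line stays in, since it shows what the intact toxin does beyond expression of a very similar protein.

She should call the terminals unaffected only if the interval for active toxin versus reporter-only excludes every change she considers meaningful. Otherwise, she should report the change or leave the question open.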